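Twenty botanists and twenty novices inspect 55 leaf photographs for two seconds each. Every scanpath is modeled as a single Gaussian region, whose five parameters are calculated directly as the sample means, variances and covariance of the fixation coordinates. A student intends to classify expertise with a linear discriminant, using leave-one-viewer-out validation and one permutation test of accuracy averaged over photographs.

**1. How do these features arise?**

The eyes pause at several locations, and fixed formulas turn those coordinates into a center and spread. A given recording always produces the same five values.

**2. Should the student refit under a series of seeds?**

No. That precaution is needed for models such as multistate hidden Markov models, where random starts can lead to different parameters and different significance decisions that a permutation test cannot expose. Sample means and covariances involve no starting guess. The discriminant and the validation splits are also deterministic, so the planned analysis is appropriate.

**3. How is the test completed?**

For each photograph, hold out each viewer in turn, learning any scaling and the discriminant from the other 39. Average the accuracies. Repeat for 2,000 rearrangements of expertise among viewers, keeping each person's label constant across photographs. Count the rearrangements scoring at least as well as the real labels, add one, and divide by 2,001. Report this p-value after checking that shuffled accuracy is near one half.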